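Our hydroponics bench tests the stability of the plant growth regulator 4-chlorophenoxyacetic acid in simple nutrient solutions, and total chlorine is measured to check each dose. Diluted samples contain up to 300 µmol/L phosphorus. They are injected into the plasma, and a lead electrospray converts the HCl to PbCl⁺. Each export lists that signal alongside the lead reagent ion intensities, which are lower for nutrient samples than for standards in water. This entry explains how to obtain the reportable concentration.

A result scaled by the reagent ion decrease would overstate the dose. Expect those ions to fall about three times as much as the chlorine response, probably because the PbH₂PO₄⁺ they become still ionizes HCl.

1. Keep lead as the spray metal. Its aqueous formation constants favor chloride over nitrate, which is a useful guide to its gas-phase selectivity.

2. Add a fixed dose to increasing strengths of nutrient solution, subtracting matching blanks. Record the response relative to water, S, because this is the suppression that needs correcting.

3. Record the remaining reagent fraction, f, and scan for new lead ions to see where the rest went.

4. Interpolate, if necessary, with S ≈ f + α(1 − f), fitting α as the converted ions' relative reactivity. Refit for each recipe and setup, since this approximation is unvalidated.

5. Divide each apparent concentration by S. Confirm it by spike recovery, because experience with real matrices is lacking.

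6. Check the electrolyte blank, since chloride in the lead solution can obscure low doses.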